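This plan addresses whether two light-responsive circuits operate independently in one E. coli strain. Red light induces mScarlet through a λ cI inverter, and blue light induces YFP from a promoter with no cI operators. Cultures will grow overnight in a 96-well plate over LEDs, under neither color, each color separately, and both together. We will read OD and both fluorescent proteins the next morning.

Checking only for a YFP drop when mScarlet turns on would miss interference in the opposite direction. Without red, cI is abundant and may suppress YFP despite the missing operators.

We will mark cI as high or low in every condition. At fixed blue, we will divide background-corrected YFP per OD with red by that without red. A ratio above one suggests cI-associated suppression, below one suggests burden, and near one allows cancellation. Evidence for this effect is limited, so we will repeat without the inverter. Losing the red dependence would implicate it.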